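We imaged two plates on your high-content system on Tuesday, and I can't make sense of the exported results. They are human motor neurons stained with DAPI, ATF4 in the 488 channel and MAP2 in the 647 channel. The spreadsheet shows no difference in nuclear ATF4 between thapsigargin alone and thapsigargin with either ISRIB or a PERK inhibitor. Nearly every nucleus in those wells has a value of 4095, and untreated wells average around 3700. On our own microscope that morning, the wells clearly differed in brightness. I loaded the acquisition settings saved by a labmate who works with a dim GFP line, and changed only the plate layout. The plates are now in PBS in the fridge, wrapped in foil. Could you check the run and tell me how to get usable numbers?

Your ATF4 channel is almost certainly saturated. I can't access the run from here, but 4095 is the 12-bit ceiling, and the dim GFP settings would explain it. Clipped values can't be recovered, so reimage this week. Your fixed plates should be fine.

Let them reach room temperature to avoid condensation. On the thapsigargin-only wells, cut the 488 exposure about tenfold, then adjust until the brightest nuclear pixels read around 3000. Check DAPI and MAP2 too, and use identical settings for both plates.

Export background-subtracted mean nuclear ATF4 from MAP2-positive cells, using DAPI for the mask. Try a few untreated and thapsigargin wells first. If they still look alike, check the mask overlays and, if you have one, a secondary-only well for background.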